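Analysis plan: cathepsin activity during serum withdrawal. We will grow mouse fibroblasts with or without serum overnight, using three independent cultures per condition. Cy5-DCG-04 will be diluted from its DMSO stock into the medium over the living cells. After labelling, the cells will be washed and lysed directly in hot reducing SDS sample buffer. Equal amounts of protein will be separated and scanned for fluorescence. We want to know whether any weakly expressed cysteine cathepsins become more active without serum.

The probe will be used as supplied. Standard Cy5-DCG-04 is an ethyl ester, which can be a problem when scarce proteases are labelled in detergent extracts. Extracts may not remove the ester efficiently, and most of the resulting bands can be nonspecific. For such samples, we would first convert it to the free acid with one hour in 10 mM NaOH and 10% DMSO.

In this study, however, labelling takes place in living cells. The ester helps the probe enter, and cellular esterases then remove it. Hydrolysing it beforehand would be expected to reduce uptake, so the ordinary dilution is the right preparation.

Each condition will include a parallel well pretreated with the cell-permeable inhibitor E-64d, with DMSO matched across wells. Only bands that weaken with inhibitor will be treated as active cysteine proteases. For each of these, we will subtract the signal in the inhibitor lane from that in its untreated partner and normalise to total protein. We will then compare the two growth conditions, treating each independent culture as one replicate.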